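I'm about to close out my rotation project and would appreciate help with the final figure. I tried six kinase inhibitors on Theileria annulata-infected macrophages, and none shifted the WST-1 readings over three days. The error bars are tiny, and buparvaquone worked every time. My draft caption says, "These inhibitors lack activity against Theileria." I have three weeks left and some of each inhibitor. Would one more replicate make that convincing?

Count the parasites under all six treatments before writing that caption. Macrophages can proliferate as usual for days with a parasite load reduced about as far as buparvaquone takes it. Another WST-1 replicate would miss that again, and even a falling signal might only mean toxicity. Your control validates the readout for its own mechanism alone.

Spend the time on three imaging experiments. Give each inhibitor at 10 µM for 48 hours, beside vehicle and buparvaquone (50 ng/mL). Stain for DNA with DAPI and for parasite nuclei with anti-H3K18me1. Note macrophage numbers, then average the parasite nuclei across at least 50 cells per group.

For your figure, put relative macrophage number on the horizontal axis and 1 − (inhibitor average / vehicle average) on the vertical. Anything over three vehicle standard deviations above zero is a hit. Recheck it at lower doses and in a second line, making sure the schizont really shrinks.

Nobody knows how often inhibitors behave this way. If your counts stay level, you can report no detectable parasite reduction at that dose and time.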